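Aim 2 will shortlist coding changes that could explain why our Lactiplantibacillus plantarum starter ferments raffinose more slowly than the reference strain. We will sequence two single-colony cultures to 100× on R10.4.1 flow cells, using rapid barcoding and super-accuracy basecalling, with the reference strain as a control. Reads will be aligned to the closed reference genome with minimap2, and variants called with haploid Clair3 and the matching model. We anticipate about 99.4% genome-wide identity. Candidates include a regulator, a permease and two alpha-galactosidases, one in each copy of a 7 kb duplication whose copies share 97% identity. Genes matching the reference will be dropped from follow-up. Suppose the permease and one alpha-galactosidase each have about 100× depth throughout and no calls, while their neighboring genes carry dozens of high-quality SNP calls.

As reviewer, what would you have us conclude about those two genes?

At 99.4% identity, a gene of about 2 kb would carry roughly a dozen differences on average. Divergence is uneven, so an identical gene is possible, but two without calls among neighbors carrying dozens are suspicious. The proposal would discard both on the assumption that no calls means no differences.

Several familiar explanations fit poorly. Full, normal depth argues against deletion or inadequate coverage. Does it also exclude mismapping within the duplication? It does not, because two copies can trade reads without either losing coverage. Reads reaching well into unique flanks should be placed correctly, but a rapid library need not consist mostly of those. The rest depend on a 3% difference between the reference copies, which becomes a less reliable guide where your strain is rich in variants. A real SNP could then appear in only part of the pileup, and a haploid caller forced to choose one allele may choose the reference. Good calls nearby show only that those particular sites had clear support.

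The two genes therefore deserve different conclusions. Assuming the permease lies outside the repeat, it probably does match through conservation or shared ancestry, and uniform reference support in its pileup is enough to drop it.

The alpha-galactosidase remains unresolved and should stay in follow-up. Assemble the existing reads across both copies, identify each by its unique flanks, and remove the gene only if its own copy matches the reference.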